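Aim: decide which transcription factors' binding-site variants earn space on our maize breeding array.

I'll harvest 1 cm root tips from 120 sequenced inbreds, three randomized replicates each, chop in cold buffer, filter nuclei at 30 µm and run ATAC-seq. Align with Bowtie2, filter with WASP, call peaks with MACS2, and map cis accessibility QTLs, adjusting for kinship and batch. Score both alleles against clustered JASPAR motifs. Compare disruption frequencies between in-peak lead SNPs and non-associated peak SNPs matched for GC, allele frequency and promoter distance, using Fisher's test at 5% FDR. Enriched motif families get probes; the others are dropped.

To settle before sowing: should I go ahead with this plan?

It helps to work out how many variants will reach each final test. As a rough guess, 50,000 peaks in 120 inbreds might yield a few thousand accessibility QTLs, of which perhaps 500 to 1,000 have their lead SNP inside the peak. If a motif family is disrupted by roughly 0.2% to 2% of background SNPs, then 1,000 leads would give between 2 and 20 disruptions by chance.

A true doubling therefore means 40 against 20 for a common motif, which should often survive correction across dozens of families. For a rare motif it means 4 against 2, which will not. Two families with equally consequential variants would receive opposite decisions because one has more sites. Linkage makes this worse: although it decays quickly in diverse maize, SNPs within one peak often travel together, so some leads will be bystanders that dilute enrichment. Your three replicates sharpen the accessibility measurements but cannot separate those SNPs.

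With so little margin, does anything else pull a real enrichment toward one? A motif variant can change accessibility only in cells where its factor is active, and a 1 cm root tip mixes cap, meristem, epidermis, cortex, endodermis and vascular cells. For a factor confined to one of these, matches in peaks belonging to the others are mostly inert. Suppose its motif is enriched fivefold in a twentieth of the peaks and not at all elsewhere. Pooled, that is only about 1.2-fold. Matching on GC, frequency and promoter distance cannot undo this, so your rule risks keeping broadly active families and dropping specialized ones.

I would sow as planned but add a test within each cell type. Define accessible region sets from a maize root single-cell ATAC atlas of comparable stage, which need not come from your inbreds. Draw both lead SNPs and matched controls from the same set, so that its ordinary motif content cannot pass for a genetic effect. Correct across all motif and set combinations, and give probes to families passing either this or the pooled test. Small counts and linkage will still limit power, so treat families with very few sites as unresolved.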